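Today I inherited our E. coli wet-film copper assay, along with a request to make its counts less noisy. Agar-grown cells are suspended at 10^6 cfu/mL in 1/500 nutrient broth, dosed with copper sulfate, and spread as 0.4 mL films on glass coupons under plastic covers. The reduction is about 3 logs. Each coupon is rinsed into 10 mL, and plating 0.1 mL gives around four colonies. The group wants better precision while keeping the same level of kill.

My instinct is to leave the density alone and count more of the rinse, since extra cells would bind some of the copper. Is there any reason to distrust that?

The binding argument can mislead when the film lies on metallic copper. There, E. coli's log reduction seems to change little between 10^5 and 10^9 cfu/mL, perhaps because the metal replaces bound ions and kills on contact. Even that rests on slim evidence, with mixed results among labs, and I would check it with side-by-side densities before using it.

But my coupons are glass, and all the copper arrives in one addition of salt. Nothing replaces the ions that cells take up. This really is a fixed dose, so more cells means less copper per cell and quite possibly a weaker kill. I will go ahead with the ordinary plan.

First, I will keep the agar pre-culture, diluent, density, copper concentration and exposure time unchanged.

Second, I will prepare copper-free films on glass alongside the treated ones and incubate them equally long, using at least three independent cultures.

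Third, I will confirm that the rinse stops the killing, by comparing a small inoculum in saline, fresh recovery medium and recovery medium containing the amount of copper we carry over.

Fourth, I will sample more liquid. I expect 10^6 × 0.4 × 0.001 = 400 survivors in each 10 mL rinse. Passing 2 mL through a membrane filter should give about 80 colonies, which cuts the relative counting error from about a half to about a tenth. I will dilute the controls and filter them the same way.

Finally, I will convert colonies to counts per coupon and calculate R = log10(control count / treated count), reporting any empty filter as a lower bound on R.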